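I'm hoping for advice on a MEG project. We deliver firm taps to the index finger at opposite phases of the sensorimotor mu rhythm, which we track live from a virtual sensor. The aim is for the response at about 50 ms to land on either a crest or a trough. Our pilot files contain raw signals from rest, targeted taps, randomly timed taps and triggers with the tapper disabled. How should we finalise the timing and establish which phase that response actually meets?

Your filtered signal is a vector sum of ongoing mu and the tap response. When they align, the angle hardly moves. When they oppose, amplitude shrinks until the response dominates and the angle swings round. A zero-phase filter lets later activity enter this sum early, so conditions that are perfectly opposed at the tap can look nearly identical at 50 ms. You therefore need an estimate that cannot see ahead.

First, obtain each participant's mu frequency f from the resting spectrum with its 1/f background removed. Get the response latency L, in seconds, from the random taps. Fix the virtual sensor's polarity and call crests 0°. Trigger at (wanted phase − 360° × f × L) modulo 360°.

Next comes the essential part, the endpoint-corrected Hilbert transform. For every trial, extract one raw stretch finishing at the tap and another finishing at L. Compute each FFT, set the negative frequencies to zero and double the positive ones. Multiply by the complex frequency response of a causal band-pass from 0.75f to 1.25f. Run the inverse FFT and read the angle of its final point.

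Score your timing using only the phases at the tap. Average exp(i × (measured − target)) in radians, reading bias from the angle and consistency from the length. The score will be optimistic if your live tracker uses the same algorithm. Then report the causal phases at L, which should be roughly opposite. Don't retune the tapper because zero-phase values converge.

The evidence for this comes from auditory EEG, with leakage the probable cause, so check your own system. Overlay both estimates through time, watching for a dip and swing in one condition. Then add the averaged random-tap response to the tapper-off trials and process them both ways. If zero-phase values converge, addition alone suffices. Weaker responses should produce less convergence. Real resetting remains possible, since the lagging causal estimate mainly describes mu before the tap.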